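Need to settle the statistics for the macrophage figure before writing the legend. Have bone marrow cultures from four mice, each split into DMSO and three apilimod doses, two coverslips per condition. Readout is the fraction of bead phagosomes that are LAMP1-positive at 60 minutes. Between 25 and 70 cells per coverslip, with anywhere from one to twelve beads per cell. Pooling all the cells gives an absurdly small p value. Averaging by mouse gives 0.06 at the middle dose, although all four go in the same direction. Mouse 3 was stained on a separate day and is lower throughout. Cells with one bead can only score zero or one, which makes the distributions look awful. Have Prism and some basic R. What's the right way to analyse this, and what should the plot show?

Treat the mouse as the replicate (n = 4) and compare doses within each mouse. Pooling gives a tiny p value because it counts cells from one animal as independent evidence.

For each coverslip, divide total LAMP1-positive phagosomes by total phagosomes, then average the two coverslips. That removes the one-bead problem without discarding cells. In Prism, enter mice as rows and conditions as columns, and run a repeated-measures one-way ANOVA with Dunnett's comparisons against DMSO. I'd analyse logit-transformed fractions, ln(p/(1-p)), which behave better near zero and one. Keep mouse 3, since matching absorbs its lower baseline, and mention the separate staining day.

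If your 0.06 came from an unpaired test, matching may well sharpen it. If it was already paired, it may simply reflect having four mice. Report the effect size, confidence interval and exact p value either way. If your question is whether the effect grows with dose, a test for trend across the ordered doses addresses that directly, but choose the primary test before running anything else.

The alternative is a binomial mixed model in lme4, with dose as a fixed effect and random intercepts for mouse, mouse by dose, coverslip and cell. It's useful if apilimod changes bead uptake and you need to adjust for load, so check beads per cell. Its default p values can be optimistic with four mice, however, so I'd stay with Prism.

Plot the percentage of LAMP1-positive phagosomes against dose, with one colour per mouse, lines joining each mouse's points, and a bar marking each mean. Leave the values unnormalised and omit the per-cell distributions.

The legend could read: "Points show means of two coverslips (25 to 70 cells each), and lines connect cultures from the same mouse (n = 4). Logit-transformed fractions were compared with DMSO by repeated-measures ANOVA and Dunnett's test. Mouse 3 was stained separately."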